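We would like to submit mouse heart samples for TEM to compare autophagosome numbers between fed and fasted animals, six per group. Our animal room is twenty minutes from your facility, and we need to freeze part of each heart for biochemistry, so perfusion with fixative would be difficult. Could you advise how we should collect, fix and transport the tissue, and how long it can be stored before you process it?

Immersion fixation is fine for this comparison, provided you cut the tissue small and fix it immediately in the animal room. The twenty minute journey then does no harm.

1. Bring labeled vials of fresh 2.5% glutaraldehyde and 2% formaldehyde, both EM grade, in 0.1 M cacodylate, pH 7.4. Allow about 5 mL per heart and handle it in a fume hood. Phosphate buffer at 0.1 M is a good substitute if you want to avoid arsenic waste.

2. Take one mouse at a time, alternating groups within the same time window, since autophagy varies through the day. Excise the heart promptly and rinse briefly in cold saline. Including about 50 mM KCl helps relax the muscle.

3. Cut a thin slice from the same part of the left ventricular free wall each time and put it into a drop of fixative, ideally within a minute. Have a second person snap freeze the remainder using tools that have never touched fixative.

4. Cut five to ten pieces, no larger than 1 mm per side, with a fresh razor blade. Avoid squeezing them. Delays and thick pieces cause swollen mitochondria and vacuoles that complicate scoring.

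5. Fix for one to two hours at room temperature, including transport, then overnight at 4°C. Keep the pieces submerged in sealed vials inside a secondary container, well away from the dry ice, as they must never freeze.

6. Ideally, deliver them that day or the next for processing within a week. For a delay of a few weeks, store them in buffer at 4°C after overnight fixation, and keep storage similar between groups.

Please code the vials for blind scoring. A reasonable starting plan is three blocks and 20 to 30 systematically sampled fields per heart, counting autophagosomes and autolysosomes separately per cardiomyocyte area, with each mouse as one replicate. If you have a spare heart, send it first so we can check preservation before you commit all twelve.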